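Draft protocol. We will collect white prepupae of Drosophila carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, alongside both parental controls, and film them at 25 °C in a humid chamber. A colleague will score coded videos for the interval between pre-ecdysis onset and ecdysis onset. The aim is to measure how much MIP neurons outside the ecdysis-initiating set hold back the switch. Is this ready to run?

Comments. Scorer bias is the familiar objection, but coding the videos deals with it. The weaker point is that an inhibited component is treated as wholly inert, without verification. Inhibition commonly leaves a fraction behind, and a sensitive system can respond to that fraction. A plant receptor redesigned for a synthetic chemical, for instance, still answers faintly to its old hormone, probably through leftover affinity.

Here, leftover Gal4 activity would put Kir2.1 into the neurons that start ecdysis. Silencing those delays the switch, so the leak should shrink any acceleration and understate the restraint, although this bias has not been measured.

CCAP-Gal80 does leave MIP-Gal4 partly active in the critical cells of abdominal neuromeres 1–4, while lines made from their co-expressed bursicon genes suppress it. Revise as follows.

1. Use Pburs-Gal80 or Burs-Gal80, expecting the bursicon-negative cells of neuromeres 8–9 to remain silenced.
2. Combine each candidate with MIP-Gal4 and UAS-mCD8-GFP, and stain at pupal ecdysis. Spared cells should show CCAP without GFP, and targets should keep GFP.
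3. Time the switch with each Gal80, with none, and in parental controls, and interpret differences alongside the staining.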